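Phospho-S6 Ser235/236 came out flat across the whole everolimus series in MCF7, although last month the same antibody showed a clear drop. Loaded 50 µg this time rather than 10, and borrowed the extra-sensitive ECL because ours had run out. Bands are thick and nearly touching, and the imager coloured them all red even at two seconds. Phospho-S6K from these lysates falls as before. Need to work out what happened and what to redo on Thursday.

The blot is almost certainly saturated. I put five times the protein under a more sensitive ECL for an already strong target, and red is the imager's saturation warning. Phospho-S6K still falls, so the everolimus worked and I can reuse these lysates. This image can't be quantified.

For Thursday:

- I'll go back to 10 µg per lane with last month's antibody dilutions and standard ECL, which I need to order or borrow now.
- If only the sensitive ECL is available, I'll load 2 to 5 µg and dilute the secondary as its instructions recommend, often around 1:100,000.
- I'll include 2.5, 5, 10 and 20 µg of vehicle lysate to check that signal tracks loading, scaling down for the sensitive ECL.
- I'll take several exposures, quantify only those without red pixels, and normalise to total S6 on a parallel gel at the same load.

Before then, I could wash the old membrane and reimage with standard ECL for a quick look, although 50 µg may still flatten the differences.

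If it's still flat within the linear range, I'll probe Ser240/244, which reports S6K activity more specifically because RSK can also phosphorylate Ser235/236.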